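A cereal breeder would naturally assume that once plants have hardened against cold, any week will do for testing their leaves. Yet the fluorescence of frozen and thawed leaves predicts survival better in late winter, possibly because their membranes first need natural frosts. Reaching a recognised state does not mean that an organism has stopped changing.

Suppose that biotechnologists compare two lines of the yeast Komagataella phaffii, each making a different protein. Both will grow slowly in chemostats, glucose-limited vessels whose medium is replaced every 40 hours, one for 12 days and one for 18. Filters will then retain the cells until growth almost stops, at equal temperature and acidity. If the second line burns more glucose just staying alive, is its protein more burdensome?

Both cultures would count as settled, but they have been settled for different periods, and such periods can leave lasting marks. Steady state here corresponds to hardening, and the extra days to the advancing winter. The yeast's response has to be learned directly, however: the longer stay can nearly double its upkeep and reduce survival. An innocent protein could take the blame.

The comparison would be inconclusive, because time in the slow chemostat can itself change adaptation to near-zero growth. The evidence is limited and the cause unknown. Unlike the breeder, these researchers should avoid a long wait. They should stagger inoculation, confirm steady state, and switch both lines after about seven volume changes, or 12 days, in replicated runs.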